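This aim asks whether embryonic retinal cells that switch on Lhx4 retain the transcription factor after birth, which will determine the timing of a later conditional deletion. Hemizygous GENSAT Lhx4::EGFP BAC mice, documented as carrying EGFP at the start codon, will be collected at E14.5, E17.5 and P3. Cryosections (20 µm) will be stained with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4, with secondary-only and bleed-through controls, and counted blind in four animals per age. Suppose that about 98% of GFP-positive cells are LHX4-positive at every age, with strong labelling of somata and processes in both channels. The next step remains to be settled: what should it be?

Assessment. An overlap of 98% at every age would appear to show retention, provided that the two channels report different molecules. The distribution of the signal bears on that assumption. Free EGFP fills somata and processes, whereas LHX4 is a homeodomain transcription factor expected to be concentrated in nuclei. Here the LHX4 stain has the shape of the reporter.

Optical leakage is already controlled, and recognition of a related transcription factor would add nuclei without filling processes. Cross-reaction with the chicken primary is possible, but it also matters whether the two antibodies could be binding one molecule. The BAC was built from the Lhx4 locus, and its documentation does not prove that every native codon was excluded from the reporter. A retained fragment fused to EGFP might lack nuclear targeting and still be recognised by a serum raised against the whole protein. GFP-positive cells would then score as LHX4-positive automatically, even after losing the factor.

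Because of that risk, no deletion time will be fixed from these counts. Transgene-negative littermates will first be stained beside carriers at each age, omitting anti-GFP and imaging at a gain sufficient for dim nuclei. If only carriers show filled processes, the antibody is probably detecting the reporter, and sequencing the transgene junction will show whether LHX4 residues account for it. Persistence will then be assessed in nontransgenic retina, using an independent cell-type marker to identify the population that GFP labels in age-matched carriers.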